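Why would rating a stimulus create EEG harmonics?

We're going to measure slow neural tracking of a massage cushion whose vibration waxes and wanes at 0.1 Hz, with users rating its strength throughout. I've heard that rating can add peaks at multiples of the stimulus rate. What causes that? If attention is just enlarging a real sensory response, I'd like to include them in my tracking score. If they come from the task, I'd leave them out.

The cause isn't known. When people continuously rate a tone cycling at 0.1 Hz, weak phase locking appears at 0.2 and 0.3 Hz, with little change at the fundamental, and it remains after transients are filtered out. It might come from a separate task process, or it might be what is left of real auditory transients enlarged by attention. Neither account has been demonstrated.

You can still choose, because neither a task process nor a leftover transient would be the slow tracking you want. Leave the harmonics out of the main score, and treat the effect with sound as a reason to build in a control for vibration.

Run the same cushion program with and without ratings, for 15 trials of 30 seconds each way. Apply a 0.02 Hz high-pass filter and rereference to the average. In both conditions, remove brief repeating deflections, which could otherwise get into the fundamental. Let s0 be a trial and s1 its 0.5-second moving mean. Median filter s1 over 2 seconds and smooth the result with a Gaussian (full width at half maximum, 1 second) to produce s2. Work with s0 − s1 + s2.

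Fourier transform the trials individually and average their log power. Around Cz, subtract the mean of the bins 1/30 Hz above and below 0.1 Hz from the value at 0.1 Hz, and test that difference against zero across users. For phase locking, calculate |mean(exp(iφ))| from each user's trial phases and judge the group mean against 1,000 phase randomizations.

Now compare conditions frequency by frequency, filtered and unfiltered. Should the harmonics survive without rating, start by trying to estimate them in those runs. Should the filter erase them, quantify the transients on their own. Use the unrated runs if rating affects 0.1 Hz, and report no reliable slow tracking if that frequency is at chance.

Make the filtered fundamental your tracking score, and present any harmonics that require rating as a separate result.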